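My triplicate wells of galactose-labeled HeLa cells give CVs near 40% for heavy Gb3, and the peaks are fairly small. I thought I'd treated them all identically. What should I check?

With small peaks, I'd first suspect that you're measuring near the quantitation limit. Inject one pooled extract five times and inspect the integration. If that CV is also high, the problem is analytical. Reconstitute in half the volume, monitor only the main species (usually 16:0 and 24:1), and aim for 12 to 15 points across each peak. Check M+12 and M+18 as well as M+6, since you may be following a minor labeled form.

If the injections agree within about 10%, calculate heavy Gb3 as a fraction of total Gb3 in each well. A steady fraction points to variable recovery or cell number. Add internal standard before extraction, normalize to protein, and redissolve in methanol with sonication, because Gb3 dissolves poorly in watery solvents.

If the fraction varies too, look at the cultures. Leftover medium makes wells uneven, so rinse twice, aspirate completely and feed from one labeling master mix. Density also affects Gb3 in HeLa cells, so remix the suspension while seeding and avoid edge wells.

If the peaks remain small, pool two wells per replicate or label longer, provided the cells stay healthy. HeLa cells can struggle without glucose, so check for floaters before harvesting. Low or no glucose can also weaken labeling in fibroblasts, probably by slowing synthesis. That may not hold for HeLa, but if you restrict glucose, try 25 mM alongside and compare heavy Gb3 per mg protein. A CV of 15 to 20% is a reasonable target.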